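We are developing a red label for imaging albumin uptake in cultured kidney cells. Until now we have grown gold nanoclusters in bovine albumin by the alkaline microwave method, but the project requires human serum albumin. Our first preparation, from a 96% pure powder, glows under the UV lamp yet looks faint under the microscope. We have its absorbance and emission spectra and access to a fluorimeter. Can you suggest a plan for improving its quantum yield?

Start with the protein you buy. My advice comes from bovine albumin and a single recipe, so treat it as something to test on the human protein.

1. Move to at least 98% purity, which is likely to help most. Don't assume that "fatty acid free" is a further upgrade. Bound fatty acids modestly brighten bovine albumin clusters, and easier unfolding is of little use once heat and base are applied. Get a non-defatted grade as your simple option and a defatted grade to supplement.

2. Prepare clusters from each. Combine 1 mL of albumin at 40 mg/mL with 1 mL of 10 mM chloroauric acid and mix for 90 seconds. Stir in 0.2 mL of 1 M NaOH for 90 seconds, heat for 10 seconds at 150 W, and allow a 20-minute rest.

3. Immediately take four 0.5 mL aliquots of the defatted preparation. Dose them with 0, 2.3, 4.7 and 14 µL of 15 mg/mL palmitic acid in ethanol, giving about 0, 1, 2 and 6 equivalents. Bring the added ethanol to 14 µL in all four and in a non-defatted aliquot, so solvent cannot explain a difference.

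4. Keep all five at 4 °C and measure them in one session. Undialyzed bovine preparations are brightest around the fourth day and lose half their signal in a month, or sooner if defatted.

5. Dilute the samples, excite at 280 nm and integrate the red band around 650 nm, leaving out the protein band. Use QY = 0.12 × (I/Ir) × (Ar/A) × (n/nr)², with I for emission area, A for absorbance at 280 nm, n for refractive index and r for your tryptophan standard.

6. Look for a steady rise with dose, which is more telling than a small gap between grades. With bovine protein, six equivalents adds about a quarter. If yours behaves similarly, adopt that dose.

Finally, check brightness at your microscope's excitation wavelength, and include a matching albumin, palmitic acid and ethanol control, since these can affect cells.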